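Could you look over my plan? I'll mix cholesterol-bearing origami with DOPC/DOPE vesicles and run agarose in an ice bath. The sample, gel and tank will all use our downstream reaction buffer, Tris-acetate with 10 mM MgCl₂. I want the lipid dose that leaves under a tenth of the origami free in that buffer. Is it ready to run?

Overheating would be most people's concern, but your ice bath covers that.

I paused over the concentrated stabiliser, since such ingredients can alter binding, much as high salt probably weakens some antibodies on plant sections. Magnesium can stick DNA to these lipids without any anchor. Reports are mixed, so anyone measuring anchoring itself should check, moving samples into 500 mM NaCl and using cold, magnesium-free gels.

You, however, are asking how much stays free in your working buffer. Origami held by magnesium counts as bound just as anchored origami does, so bridging cannot make your answer wrong. Go ahead, and choose the lowest dose that reduces the free band below a tenth of its lipid-free intensity.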